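Is the highest dose always the surest test? Flavonols, a family of plant compounds, can halt Staphylococcus aureus at moderate concentrations while letting it grow at higher ones. Clumping or precipitation may be responsible. Whatever the reason, a single strong dose can make an inhibitor look useless.

Computer simulations offer a case in which the clustering can be seen. Ring-shaped probe molecules, packed around a protein to prise open its pockets, can gather into stacks. The free supply falls below the intended one, and openings may be missed.

The mechanisms need not be identical for the two to share a warning: a material inclined to clump may underperform when abundant.

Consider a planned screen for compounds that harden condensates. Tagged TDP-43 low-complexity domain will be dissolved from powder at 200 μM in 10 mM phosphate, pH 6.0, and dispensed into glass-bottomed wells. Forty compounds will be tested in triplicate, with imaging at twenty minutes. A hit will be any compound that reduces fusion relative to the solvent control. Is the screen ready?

Every well depends on one large dose of a self-adhering component, which may lie beyond the peak of its response. That component is the protein. It corresponds to the flavonol or probe, while fusion corresponds to growth inhibition or pocket opening. If the controls do not fuse, no compound can reduce fusion, and real hits will be discarded.

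For this preparation, the decline does occur. Fusion is occasional near 20 μM and best near 40 μM, whereas 100 μM gives submicron droplets that merely stick. At 200 μM even turbidity falls, and twofold dilution yields more and larger droplets. Overly strong helix contacts are a proposed but unproven explanation. A faintly cloudy control must therefore not be read as barely saturated and given more protein.

Before using any compounds, run 20, 40 and 80 μM with the screen's solvent present, since the window may shift. Match the final pH, image each at twenty minutes, and adopt the concentration at which the largest share of contacts merge.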